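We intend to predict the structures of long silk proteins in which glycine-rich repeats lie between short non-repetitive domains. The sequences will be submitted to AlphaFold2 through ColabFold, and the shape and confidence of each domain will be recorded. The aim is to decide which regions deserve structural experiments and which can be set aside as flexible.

Rerun every poorly covered repeat with Jackhmmer before excluding it or calling it disordered. For the N-terminal and first repeat domains of Bombyx mori fibroin heavy chain, MMseqs2 leaves the repeats nearly unaligned and produces coil, while Jackhmmer retrieves hundreds of times more sequences and produces a reproducible, low-confidence fold. For other proteins, filters or software versions, first put one fragment through both searches with identical prediction settings, comparing depth and pLDDT by residue.

Prepare unmasked fragments under 1,000 residues without splitting domains. Pool Jackhmmer hits from UniRef90, small BFD and MGnify, retaining those with at least 50% query coverage and 20% identity. Count non-gap sequences per position, and mark predictions for repeats that remain almost uncovered as uninformative. As workable settings, use five models, eight ensemble passes and Amber relaxation. Compare topology between models, runs and repeat domains.

Record each domain's search method, depth and pLDDT, noting folds that depend on the alignment. Since greater coverage does not establish accuracy, shortlist recurring folds as hypotheses for diffraction, NMR and electron microscopy in the relevant physical state.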